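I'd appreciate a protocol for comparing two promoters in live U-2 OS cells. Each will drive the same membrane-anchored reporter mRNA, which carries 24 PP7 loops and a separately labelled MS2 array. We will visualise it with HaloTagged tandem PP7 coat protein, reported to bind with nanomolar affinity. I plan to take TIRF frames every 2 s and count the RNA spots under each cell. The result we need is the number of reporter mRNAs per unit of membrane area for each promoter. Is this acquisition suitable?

Yes, your ordinary frame rate is suitable. Frame spacing becomes a problem when you want to time individual proteins on a single loop. There, visits last only about 3.6 s despite the tight affinity, and widely spaced frames miss most of them. You have 24 loops and are counting RNAs. Different proteins can come and go across the array while the spot remains detectable, and with twelve loops you can already expect about 95% of mRNAs to score. The length of any one visit does not enter your result.

1. Prepare both promoter lines in parallel, along with a control whose reporter lacks PP7 loops. Keep coat protein expression and culture conditions comparable.

2. Label with 100 nM Halo ligand. You want bright arrays, so the sparse labelling used for timing single proteins would not help.

3. Record 500 ms protein and 300 ms RNA exposures every 2 s for 5 min. Use the same illumination and TIRF angle for every sample.

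4. Detect spots in both channels with the same settings for all lines, and link them into tracks so that an RNA seen in many frames is not counted many times.

5. Accept an RNA if it colocalises with coat protein for at least 8 s at least once. Confirm that the no-loop control scores near zero under this rule.

6. At the same point in each movie, count the accepted RNAs that are present, and divide by the area of the cell's footprint. This gives the density in the membrane region that TIRF sees, which is the quantity you asked for.

7. Summarise the densities by cell and by independent culture, and then compare the promoters.

You do not need fast dwell movies, a laser power series or a weaker loop, because you are making no claim about residence time. Go ahead with frames every 2 s.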